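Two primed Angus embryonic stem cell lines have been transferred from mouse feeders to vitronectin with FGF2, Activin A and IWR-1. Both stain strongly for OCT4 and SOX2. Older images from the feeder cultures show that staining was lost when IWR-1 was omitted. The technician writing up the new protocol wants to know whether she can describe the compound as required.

Dependence on a WNT inhibitor implies responsive cells plus a WNT source. Feeders were probably that source, so the old images cannot establish dependence now. Withdrawal tests for a remaining source, and an agonist tests responsiveness.

Hence, grow cells with and without 2.5 µM IWR-1, each with and without 3 µM CHIR99021, and stain after four to five passages. Expect OCT4 and SOX2 loss only with unopposed CHIR99021, making IWR-1 otherwise dispensable over that span. Laboratories disagree, so confirm the pattern in both lines before rewording the protocol.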